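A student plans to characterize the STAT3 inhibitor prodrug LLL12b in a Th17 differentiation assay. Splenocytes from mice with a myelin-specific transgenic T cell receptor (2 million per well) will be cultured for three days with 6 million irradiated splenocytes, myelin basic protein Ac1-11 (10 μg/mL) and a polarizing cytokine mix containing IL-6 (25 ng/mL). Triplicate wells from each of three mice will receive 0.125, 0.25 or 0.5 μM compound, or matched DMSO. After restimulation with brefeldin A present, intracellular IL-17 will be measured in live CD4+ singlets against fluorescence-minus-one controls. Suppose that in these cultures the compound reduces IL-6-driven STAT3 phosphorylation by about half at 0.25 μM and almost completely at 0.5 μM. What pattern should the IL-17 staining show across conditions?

Consider what a naive transgenic T cell experiences in these wells. Within hours it meets its peptide on a presenting cell and receives IL-6, which signals through STAT3 to induce RORγt and the Th17 program. With the inhibitor present, it still sees antigen, but that instruction is weakened during the period of commitment. Your assumed drop in phosphorylation means the prodrug is being activated adequately.

At harvest, washing may remove the drug, but a few hours of restimulation cannot replace three days of differentiation. The cell reveals what it has already become, and brefeldin A traps whatever IL-17 it makes.

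Could it simply be poisoned? Dead cells, including most irradiated feeders by then, fall outside your live gate, so cell loss alone would not lower the IL-17-positive fraction. Toxicity would have to remove Th17 cells preferentially or leave survivors too sick to make cytokine. That is possible, but nothing here suggests it, and the measured STAT3 inhibition is already sufficient to explain a large decline. Live CD4 counts and viability from the same samples would reveal substantial toxicity, although somewhat reduced expansion can itself follow STAT3 blockade.

You should see a dose-dependent fall in the percentage of IL-17-positive live CD4 cells. DMSO wells should have the largest positive population, with a small reduction at 0.125 μM, a clear one at 0.25 μM (roughly half, though the relationship need not be proportional), and few positives at 0.5 μM. The remaining positive cells may be dimmer, and a small residue from previously differentiated cells would be unsurprising.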